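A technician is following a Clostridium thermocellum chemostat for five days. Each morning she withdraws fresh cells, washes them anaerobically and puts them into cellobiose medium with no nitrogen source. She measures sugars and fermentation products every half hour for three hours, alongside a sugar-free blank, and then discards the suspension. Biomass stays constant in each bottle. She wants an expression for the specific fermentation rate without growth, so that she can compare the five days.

Begin with what governs sugar loss. A constant biomass concentration X, fermenting at an average specific rate q, ferments qXΔt of cellobiose per liter in time Δt.

When cells go without nitrogen for about a day, q falls toward zero despite leftover sugar, perhaps because pyruvate-forming enzymes need ammonium. Longer incubations therefore call for sulfur limitation with urea retained. Here the project spans five days, but each suspension is fresh and lasts three hours. No cells are starved long enough to stall, so the ordinary nitrogen-free assay stands.

Next, account for the sugar. Let C be cellobiose consumed and G be glucose released during an interval, both in mmol/L. One cellobiose contains two glucose units, so G/2 of the cellobiose that vanished was never fermented. The fermented amount is F = C − G/2.

Equating the two expressions gives q = (C − G/2)/(XΔt). With X in g/L and time in hours, q is in mmol per gram per hour. She should calculate it for each half hour and compare matching intervals across mornings.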